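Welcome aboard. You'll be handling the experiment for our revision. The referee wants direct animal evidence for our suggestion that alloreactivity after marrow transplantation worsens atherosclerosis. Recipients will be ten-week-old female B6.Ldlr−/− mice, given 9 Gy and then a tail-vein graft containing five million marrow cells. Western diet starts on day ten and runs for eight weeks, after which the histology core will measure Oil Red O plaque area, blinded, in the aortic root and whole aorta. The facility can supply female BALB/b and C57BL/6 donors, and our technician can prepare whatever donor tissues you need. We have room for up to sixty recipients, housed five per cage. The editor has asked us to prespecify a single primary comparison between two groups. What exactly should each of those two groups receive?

The obvious comparison is a BALB/b graft against a syngeneic C57BL/6 graft. BALB/b shares the H-2b haplotype with the recipients but differs at minor antigens, so it provides suitable alloreactivity. However, those groups would also end up with blood systems of different strains. BALB and B6 backgrounds differ in macrophage behaviour, T cell polarisation and susceptibility to atherosclerosis, and plaque macrophages will come largely from the graft. Although studies disagree on how far marrow transfers that susceptibility, donor genotype could mask or mimic the proposed effect, and blinding would not separate the two.

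Giving both groups BALB/b marrow removes that problem. Alloreactivity can then be varied through mature donor T cells, since T cells developing from depleted marrow become largely tolerant of the host. Purified T cells are preferable to whole splenocytes, which would add B cells and myeloid cells to only one arm. All animals are female, excluding responses to male antigens, and both grafts carry normal Ldlr.

Some differences remain. Transferred T cells speed early immune recovery, a limitation, though probably a smaller one than changing the whole marrow genotype. They also promote engraftment, so after 9 Gy the marrow-only group risks retaining more host cells. Graft-versus-host disease could also reduce food intake and cholesterol, obscuring an effect on plaque, which favours a modest T cell dose.

The experimental group should receive five million T cell-depleted BALB/b marrow cells plus purified BALB/b splenic T cells, with one million as an assumed dose for mild disease. The control group should receive five million cells of the same depleted marrow alone, in the same volume. Randomise six cages of five to each, and prespecify aortic root plaque area, analysed allowing for cage, as the primary outcome. Check blood chimerism in both groups, and measure plasma cholesterol during the diet. Confidence is high in this comparison and moderate in the T cell dose.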